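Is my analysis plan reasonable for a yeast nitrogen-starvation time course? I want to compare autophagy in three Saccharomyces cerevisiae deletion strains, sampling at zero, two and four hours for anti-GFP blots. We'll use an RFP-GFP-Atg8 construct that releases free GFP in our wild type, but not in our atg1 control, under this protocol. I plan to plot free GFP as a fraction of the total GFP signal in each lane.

Yes, it is. Tandem reporters cause trouble when their fluorophores remain connected and free GFP is undetectable, as happens with RFP-GFP-ATG8a in Dictyostelium given NH4Cl. There you would quantify the connected pair. Your controls already establish autophagy-dependent release of free GFP with your own construct and protocol, which makes the conventional readout valid.

Starve the wild type and atg1 control alongside the deletions, prepare all extracts alike, and stay within the imager's linear range. Measure the roughly 26 kDa band and plot your fraction as planned.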